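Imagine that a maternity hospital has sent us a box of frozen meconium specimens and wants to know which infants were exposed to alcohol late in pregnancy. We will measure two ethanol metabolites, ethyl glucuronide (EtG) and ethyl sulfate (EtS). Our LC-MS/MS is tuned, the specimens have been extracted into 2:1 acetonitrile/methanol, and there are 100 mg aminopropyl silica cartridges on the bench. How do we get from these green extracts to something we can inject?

Your pKa table suggests ammonia in methanol. That works for standards, but with meconium it brings interferences off along with both analytes. Put the ammonia in acetonitrile, however, and EtS leaves while EtG and the interferences stay, probably held by hydrophilic interactions.

So condition, load, rinse with methanol and dry. Collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile, freshly mixed.

Now acid strength does the sorting. Methanol with 5% formic acid would release EtG and the dirt together. Instead, wash with 1 mL of 1% formic acid in methanol, then 1 mL of methanol, and throw both away. Dry for three minutes and collect EtG in 1 mL of 3% formic acid in methanol. Remember the order, because we only know that the 1% wash spares EtG when ammonia has gone first.

Evaporate the two fractions separately, or you will make ammonium formate and suppress your signal. The evidence comes from one sorbent brand, so assay every fraction from spiked meconium on yours.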